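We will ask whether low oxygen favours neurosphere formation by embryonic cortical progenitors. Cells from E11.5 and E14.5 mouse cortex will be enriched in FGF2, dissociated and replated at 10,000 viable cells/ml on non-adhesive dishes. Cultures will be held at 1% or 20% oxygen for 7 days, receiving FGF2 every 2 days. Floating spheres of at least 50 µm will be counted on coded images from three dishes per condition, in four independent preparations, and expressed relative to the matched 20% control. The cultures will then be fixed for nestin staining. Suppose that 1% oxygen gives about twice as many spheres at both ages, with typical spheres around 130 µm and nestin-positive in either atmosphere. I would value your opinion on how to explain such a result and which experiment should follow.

What I'm really counting is floating objects that reach 50 µm, so I first wonder whether faster growth merely lifts more over the line. A 130 µm sphere has about 18 times the threshold volume, roughly four doublings more. A size shift would need half the control spheres hidden below the cutoff, and I would then expect smaller control spheres crowding that boundary. Similar typical sizes make this unlikely.

Could I see twice as many without extra founders? Spheres can merge at ten cells per microlitre, but twofold more merging in controls should make them about 26% wider, other things being equal. Nothing here suggests that, although I wouldn't assume each sphere is clonal.

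I would therefore conclude that 1% oxygen favours neurosphere formation at both ages, most likely because more progenitors survive dissociation or begin dividing, through hypoxic signalling or reduced oxidative stress. Nestin supports progenitor identity without proving self-renewal. Next I would plate verified single cells at both oxygen levels, tracking early death, first divisions and sphere formation to separate survival from recruitment. I would then replate the spheres at a common oxygen level and differentiate them to test self-renewal and multipotency.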